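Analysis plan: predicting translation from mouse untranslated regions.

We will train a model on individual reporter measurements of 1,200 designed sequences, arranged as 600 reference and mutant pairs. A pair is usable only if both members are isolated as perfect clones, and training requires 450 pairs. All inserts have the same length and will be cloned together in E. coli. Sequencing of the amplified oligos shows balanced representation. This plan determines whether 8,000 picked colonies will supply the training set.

Feasibility will be judged from plated transformants. Cloning can strongly deplete members of a balanced pool, so the oligo reads provide only an optimistic forecast. We will provisionally allow for losing half the sequences, which would leave about a quarter of the pairs if losses were independent. Support for that allowance is limited, and our own measurements will replace it.

We will collect colonies greatly exceeding 8,000 from representative plates and sequence their plasmids with minimal amplification, retaining companion plates for picking. Each sequence's recovery probability will be 1 − (1 − u·p·q)^N. Here N is the number picked, p is its frequency among transformants (zero when undetected), u is the proportion of pure, readable pilot clones, and q is the proportion of those without errors. Multiplying the two probabilities within each pair and summing over pairs will approximate the training set size.

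If this comfortably exceeds 450 at 8,000 picks, we will pick in batches and track completed pairs against the forecast. If it plateaus lower, we will resynthesize the scarce members as a smaller pool, since additional colonies would mainly duplicate abundant ones.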